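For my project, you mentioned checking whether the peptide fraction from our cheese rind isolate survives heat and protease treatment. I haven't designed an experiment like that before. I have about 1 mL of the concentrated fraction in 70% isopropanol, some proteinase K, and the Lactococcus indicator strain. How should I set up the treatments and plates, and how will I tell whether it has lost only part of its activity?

Treat small aliquots, then compare twofold dilution series of each against an untreated control. The dilutions reveal partial loss, which a single zone can easily hide.

First remove the isopropanol, which can inhibit both the enzyme and the indicator. Dry 300 µL in a vacuum concentrator or under nitrogen and redissolve it in 300 µL of 20 mM phosphate buffer, pH 7. Check that this is still active, ideally down to a 1:16 dilution. If it won't dissolve, use low-binding tubes and try 5 to 10% DMSO in every sample. Keep the remaining stock frozen.

Set up five tubes with 45 µL each. Add 5 µL of 10 mg/mL proteinase K to one and 5 µL of buffer to the others. Incubate the enzyme tube and one buffer tube at 37 °C for two hours. Heat another at 80 °C and another at 100 °C for 30 minutes, and leave the last on ice. Spin down the condensation before opening. Also prepare buffer alone and enzyme alone, neither of which should inhibit growth. I wouldn't boil the digest, since that confuses the two treatments.

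Seed 5 mL of soft agar at about 45 °C with 50 µL of overnight Lactococcus culture, and pour it over your usual medium, typically M17 with 0.5% glucose. Dilute each sample twofold for eight steps, using 20 µL transfers, and spot 5 µL in duplicate, with treated samples and their control on the same plate. Let the spots dry and incubate overnight at 30 °C.

Record the last dilution giving clear inhibition. If the control reaches 1:32 and the treated sample only 1:8, about 25% remains. A single step is within normal variation, so look for two or more, and repeat on another day.

Loss with proteinase K supports a peptide being responsible. Survival doesn't rule one out, because many cyclic or modified peptides resist digestion. In that case, try overnight digestion and confirm that your enzyme clears skim milk agar.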